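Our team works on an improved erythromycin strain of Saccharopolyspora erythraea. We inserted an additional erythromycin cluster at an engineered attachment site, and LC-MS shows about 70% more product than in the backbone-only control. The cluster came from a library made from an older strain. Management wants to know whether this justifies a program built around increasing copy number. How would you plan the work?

A quick report would assign the whole 70% to copy number, when some or all of it might come from the insertion's location. A lone cluster at a new site can perform as well as the native and added clusters together. It can also do no better than the original, and those outcomes suggest different programs. Your backbone control cannot distinguish them, so you need a strain with the cluster moved instead of added.

First, remove the native cluster from your improved strain and confirm the loss of erythromycin. Take out all the genes the construct supplies where feasible, including resistance, so that none remains duplicated.

Second, sequence the library clone against your current strain, or reclone from that strain, to exclude sequence differences. Integrate the matching construct into both the deletion mutant and its parent.

Third, check junction sequences and pulsed-field Southern blots for exactly one insertion at the intended site.

Fourth, run several independent clones of each type with the parent and backbone control, keeping every clone in the comparison.

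Fifth, make the comparison that matters most. Let E be the backbone titer, R the moved-copy titer and D the two-copy titer. R − E is the gain from moving, and D − R is the gain from keeping the native cluster too. R near E, with D higher, supports dosage. R near D means moving is enough, though precursors could be capping both. Anything between suggests both effects.

Sixth, sample biosynthetic, regulatory and resistance transcripts throughout fermentation. An increase alone will not identify the cause.

The limited Streptomyces evidence is mixed across labs and may not transfer, so your strain needs its own test. Meanwhile, tell management that dosage, location or both could explain the gain. If they only want this better producer, the distinction matters little.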